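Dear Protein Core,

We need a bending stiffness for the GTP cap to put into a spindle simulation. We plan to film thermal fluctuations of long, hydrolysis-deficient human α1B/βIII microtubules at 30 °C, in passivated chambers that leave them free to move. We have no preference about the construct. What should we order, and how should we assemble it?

Dear colleagues,

Sticking to the glass is the familiar hazard, but your chambers deal with it. Our concern is that stiffness belongs to the whole filament, and blocking hydrolysis means altering each of its joints. Even the mildest alteration, repeated without a break, may reshape the entire structure.

The natural order would be αE254Q, but it grows curved and often has 12 protofilaments, probably through that cumulative effect. Your analysis could mistake built-in bends for thermal ones and give the simulation too floppy a cap.

Please order αE254Q, αE254N and matching wild type, as Q is unsuitable alone. Assemble 2 µM Q with 8 µM N and 1 mM GTP in glycerol-free buffer, then adjust within 5–30% Q until growth is straight and matches wild-type speed. Because stiffness is your unknown, validate on nucleation and on a predominance of 13 protofilaments. Film that mixture, and label the resulting stiffness as an estimate from a mimic.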